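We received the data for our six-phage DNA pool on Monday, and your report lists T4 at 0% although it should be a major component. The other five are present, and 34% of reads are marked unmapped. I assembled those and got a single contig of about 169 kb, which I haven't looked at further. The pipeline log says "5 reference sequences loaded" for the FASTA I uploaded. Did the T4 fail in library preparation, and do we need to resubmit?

T4 almost certainly sequenced well, and you should not need to resubmit. Its genome is about 169 kb, matching your contig, and the log shows that only five references were loaded for six phages. With no T4 reference, its reads would be reported as unmapped.

Please check the FASTA you uploaded for six header lines, each starting with ">" on a new line. Most likely T4 was left out, or a missing line break joined its header to the previous record. If all six are there, look for a duplicate identifier or an empty record. Then run the contig through BLASTn, where you should see a nearly full-length, nearly identical match to T4. A different start position or orientation is normal.

Once the FASTA is corrected, the existing reads can be remapped against all six genomes. T4 should account for most of the unmapped 34%. Use the new report for all six phages, since the other percentages will change if they were calculated from mapped reads only.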